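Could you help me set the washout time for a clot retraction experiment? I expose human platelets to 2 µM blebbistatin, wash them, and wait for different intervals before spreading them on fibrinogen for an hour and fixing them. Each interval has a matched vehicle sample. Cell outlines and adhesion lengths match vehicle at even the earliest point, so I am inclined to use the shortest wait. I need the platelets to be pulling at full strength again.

These images arise as platelets assemble bundles and adhesions, which takes little myosin activity, so normal dimensions cannot establish recovery. Track packing at each interval, staining and imaging alongside vehicle with identical settings. Use STED for myosin IIA cluster intensity and for background-subtracted integrated actin intensity divided by bundle width. Use STORM with DBSCAN for vinculin cluster area and localisations per cluster area. Residual inhibition should give dimmer myosin, less actin per width, and larger, sparser vinculin clusters. Choose the earliest interval matching vehicle, then confirm it on microposts, because these indicators are indirect and lightly tested.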